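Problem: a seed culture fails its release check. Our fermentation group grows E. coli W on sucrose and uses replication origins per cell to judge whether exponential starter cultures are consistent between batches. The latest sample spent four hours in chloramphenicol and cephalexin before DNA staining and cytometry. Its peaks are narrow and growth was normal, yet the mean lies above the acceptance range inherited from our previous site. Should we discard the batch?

A cell's final chromosome count matches its origin count at sampling only if initiation and division stop promptly and every fork finishes. Chloramphenicol can break the first condition. It shuts down translation almost immediately, but origins keep firing for longer than they do in rifampicin. Those additional rounds finish too, so peaks stay narrow while the mean rises, perhaps by a quarter. Extra incubation will not help.

Hold the batch and find out which drug was used to set the range, since counts from different drugs are not equivalent. Then split a fresh exponential sample. Give one half rifampicin (300 µg/ml) and the other chloramphenicol (200 µg/ml), each with cephalexin (36 µg/ml). Incubate for about four hours, confirming that the histograms have settled into discrete peaks. For each half, multiply every chromosome number by its fraction of cells and sum the products.

Report the rifampicin mean, and log the original reading as an upper bound. Laboratories differ on this effect, so use the ratio of your two means to judge whether it matters for your strain on sucrose.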